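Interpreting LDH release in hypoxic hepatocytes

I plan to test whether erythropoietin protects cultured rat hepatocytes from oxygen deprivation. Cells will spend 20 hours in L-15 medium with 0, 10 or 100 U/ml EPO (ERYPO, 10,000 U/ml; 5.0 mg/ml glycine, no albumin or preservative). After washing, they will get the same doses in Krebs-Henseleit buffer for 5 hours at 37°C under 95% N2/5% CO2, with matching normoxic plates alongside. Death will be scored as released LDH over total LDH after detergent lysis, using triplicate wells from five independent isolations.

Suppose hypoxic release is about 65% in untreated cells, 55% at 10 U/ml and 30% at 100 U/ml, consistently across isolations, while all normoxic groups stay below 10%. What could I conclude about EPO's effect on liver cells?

Let's work out what we add with each dose. The stock contains 5.0 mg/ml glycine, which at 75 g/mol is about 67 mM. For 100 U/ml we dilute it a hundredfold, giving 0.67 mM glycine, and at 10 U/ml we have 0.067 mM. Our untreated wells get none, so the EPO series is also a glycine series.

Is that enough to matter? Glycine protects hypoxic hepatocytes against plasma membrane rupture, the very event that LDH release measures. Protection is half-maximal at roughly a few tenths of a millimolar and nearly complete around 2 mM. We would therefore expect slight protection at our low dose and strong protection at our high dose, much like the fall from 65% to 55% to 30%. By comparison, EPO is at roughly 3 and 30 nM, against a classical receptor affinity below about 1 nM. That receptor should be mostly occupied at the lower dose, so the large further benefit fits glycine better, although a lower-affinity receptor is conceivable.

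Could background glycine even things out? L-15 contains roughly 3 mM, so the stock adds little during pretreatment. But we wash that away, and Krebs-Henseleit buffer contains no amino acids. Whatever leaks from the cells is diluted hundreds of times, while redosing restores glycine only to treated wells, just as hypoxia begins. The normoxic plates cannot reveal this, because they have almost no injury to prevent.

We could conclude that the ERYPO formulation reduces hypoxic LDH release, but not that EPO does, and glycine is the likeliest cause. To separate them, we should run glycine alone at 0.067 and 0.67 mM, ideally in the full vehicle, alongside glycine-free EPO. We should expect the vehicle to reproduce most or all of the protection, and credit EPO only with any benefit beyond its matched vehicle.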